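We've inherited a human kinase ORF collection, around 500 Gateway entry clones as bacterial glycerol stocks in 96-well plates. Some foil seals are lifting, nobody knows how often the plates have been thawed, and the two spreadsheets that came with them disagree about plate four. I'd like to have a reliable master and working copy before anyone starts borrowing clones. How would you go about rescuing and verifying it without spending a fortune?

I'd regrow everything once into fresh plates and sequence the new master. Keep the originals on dry ice, spin briefly while frozen, and peel the seals carefully, since lifting foil makes cross-contamination your main risk.

Scrape or pin onto LB agar with the vector's antibiotic, usually 50 µg/ml kanamycin for pDONR221 or spectinomycin for pDONR223. Streak out and grow one colony per clone overnight in 1 ml in deep-well blocks. Add glycerol to 15% and make master, backup and working plates with freezer-rated seals. For wells that don't grow, try a larger inoculum in broth, then miniprep the remaining stock and transform, because plasmid outlives the cells.

For plate four, Sanger sequence six to eight wells where the spreadsheets disagree, using M13 forward. Choose asymmetric positions to catch a rotated plate.

Then get one end read per clone at plate rates to confirm identity. Barcoded colony PCR with pooled nanopore sequencing can be cheaper and covers whole ORFs, if someone nearby runs it. If neither is affordable, do all of plate four and a dozen wells from each other plate. Either way, fully sequence clones before use, since collections contain mutants and both open and closed ORFs.

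Keep the originals, store the backup in another freezer, and lend only streaks from the working copy.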